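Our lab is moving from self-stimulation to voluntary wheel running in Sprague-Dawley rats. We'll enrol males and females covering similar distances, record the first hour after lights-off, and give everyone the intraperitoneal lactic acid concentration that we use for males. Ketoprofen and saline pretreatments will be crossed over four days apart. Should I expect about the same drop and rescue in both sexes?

You are predicting the response to a disturbance from performance without it, using a strength chosen for only one of your groups. Such predictions can fail because ordinary output reveals neither susceptibility nor speed of recovery. If your females are more susceptible, they could stop running, show little rescue and enter the second test still impaired. Ketoprofen would then look worse in them than it deserves.

I can't promise that direction, but it can happen in Fischer 344 self-stimulation. There, maximal rate can fall similarly with 1.8% in females and 5.4% in males, while one 5.4% injection may leave females hardly responding and still below baseline a fortnight later. The recovery evidence is thin, the reason is unknown, and other groups' results are mixed.

Find out for your strain and task without assuming a threefold ratio. Start a few rats of each sex low, and raise the concentration until running is partly and similarly reduced. Use those concentrations, analyse the sexes separately, and extend the four-day gap whenever a rat has not returned to its original distance.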